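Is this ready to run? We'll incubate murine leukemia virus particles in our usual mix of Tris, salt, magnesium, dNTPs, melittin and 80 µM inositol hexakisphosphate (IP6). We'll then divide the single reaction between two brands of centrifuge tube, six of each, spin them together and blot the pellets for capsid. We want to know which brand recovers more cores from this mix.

A readout of physical presence always makes me check what is being claimed, because material can be all there and still perform badly. Thawed stem cells, for example, can look viable the next day and later stop growing. Your cores will probably underperform too: IP6 preserves them, but efficient reverse transcription also takes millimolar ribonucleotides, such as 6.7 mM ATP or CTP. A strong capsid band would therefore be poor evidence of DNA synthesis.

You aren't making a claim about synthesis, though. Recovery is your final outcome, and the blot measures it. Both brands receive the same cores from the same reaction, so however little DNA those contain, the comparison answers your question.

Run it with your usual mix, express each pellet as a fraction of input capsid, and compare the brands.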